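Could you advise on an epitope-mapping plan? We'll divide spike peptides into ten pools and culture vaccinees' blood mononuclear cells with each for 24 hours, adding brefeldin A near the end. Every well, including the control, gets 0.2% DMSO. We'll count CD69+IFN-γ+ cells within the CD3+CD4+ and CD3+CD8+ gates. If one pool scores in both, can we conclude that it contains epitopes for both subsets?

Unequal solvent exposure is the usual worry with pools, but your matched DMSO takes care of that. My concern is that you infer what a cell recognises from markers that other cells can display. Whenever a supposedly distinctive label is shared, the target population is credited with its neighbours' numbers and behaviour. People counting macrophages from the mouse abdomen meet this with the surface protein CD115: apparent dendritic cells carry it too, and it takes another stain to tell them apart.

Your shared label is IFN-γ. During 24 hours with spike peptides, IFN-γ from specific T cells switches on mucosal-associated invariant T (MAIT), γδ and NK cells, which can end up as most of the producers. Your CD3 gate removes NK cells, but most MAIT cells land in the CD8 gate. A pool recognised only by CD4 cells could therefore score in both, sending you after a CD8 epitope that doesn't exist.

Because this activation follows the peptide response, it survives DMSO subtraction, and the bystanders pass your CD69 gate as well. Either map with stimulations of about eight hours, or stain for TCRγδ, Vα7.2 and CD161. Exclude γδ cells and Vα7.2+CD161-high MAIT cells before drawing the CD4 and CD8 gates. Use both MAIT markers together, since some conventional cells carry each. Pursue a CD8 epitope only if the remaining CD8 cells respond above an identically gated control.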